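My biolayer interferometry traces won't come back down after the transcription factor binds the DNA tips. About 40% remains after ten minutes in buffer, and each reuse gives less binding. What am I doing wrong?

You may be doing nothing wrong in the binding step. My best bet is that protein is rebinding to densely loaded DNA, and that buffer alone never clears it, so each reuse starts with sites already occupied. You probably need lower loading and a proper regeneration step.

To separate the causes, run fresh tips carrying your target, scrambled DNA and no DNA. Add a second target tip and let it dissociate into about 1 µM unbiotinylated target duplex.

1. If competitor speeds the decay, rebinding is likely. Load only 0.1 to 0.3 nm of DNA, typically from a 10 to 25 nM solution, and shake at 1,000 rpm. Competitor can also actively displace some transcription factors, so use low loading for the rates you report.

2. If the control tips also retain protein, it is sticking nonspecifically. Add 0.05% Tween 20 and 1 mg/mL BSA, block with biocytin after loading, and try 200 to 300 mM NaCl. If only the DNA tips are sticky, try 10 to 50 µg/mL poly(dI-dC).

3. If association never levels off and the retained fraction grows with concentration, suspect aggregation. Spin or gel-filter the protein, and keep to about ten times the KD or below.

4. If the controls are clean and the decay is a single exponential at low loading, you simply have a stable complex. Retaining 40% at ten minutes corresponds to an off-rate near 0.0015 per second, which is quite plausible. Record 30 minutes of dissociation.

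For regeneration, try three 10-second dips in 1 to 2 M NaCl, alternating with buffer, then 0.05% SDS with thorough rinsing if salt fails. Avoid NaOH unless you plan to reanneal, because it removes the unbiotinylated strand. A baseline that stays high means leftover protein, whereas one below the original DNA level suggests DNA loss.

If three repeat cycles don't agree within about 10%, use a fresh tip for each concentration, or a single ascending series without regeneration.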